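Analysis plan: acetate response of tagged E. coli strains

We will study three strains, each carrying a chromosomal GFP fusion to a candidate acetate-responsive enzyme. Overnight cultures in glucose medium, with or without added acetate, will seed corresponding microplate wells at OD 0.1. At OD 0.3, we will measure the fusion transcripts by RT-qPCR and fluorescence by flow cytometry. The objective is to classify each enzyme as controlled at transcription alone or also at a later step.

Fluorescence from a stable fusion reflects generations of synthesis, whereas its transcript reflects the last few minutes. A direct comparison of fold changes could therefore mistake overnight history for regulation. Our chief concern is the untreated overnight, which excretes acetate itself and may induce these enzymes as much as the supplemented one, or more. Using corresponding media does not prevent this.

1. We will compute each well's inherited biomass as f = seeding OD / final OD, nominally one third.

2. As the priority measurement, we will run every overnight through the cytometer at seeding. Fluorescence, corrected for background and cell size, will be divided by that of steadily growing untreated cells to give T (treated) and C (control). We will not assume these are equal, or waive this step for genes outside the RpoS regulon.

3. We will compare observed fluorescence ratios with [fT + (1 − f)r] / [fC + (1 − f)], treating the qPCR ratio r as constant. For illustration, r = 5, T = 2 and C = 9 predict about 1.1 under purely transcriptional control.

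4. We will inspect signal levels after allowing GFP to mature. Bright cells in both conditions, with little transcript in controls, will suggest concealed induction. We will confirm that detector saturation is not flattening the ratios.

5. We will repeat the assay on cultures held in exponential growth by serial dilution for at least log2[(C − 1)/0.1] doublings, leaving under 10% excess control protein. Seven would suffice for C = 9. Evidence for such masking is indirect and depends on conditions, so we will check in each strain whether fluorescence ratios approach qPCR ratios.

Early mismatches will be reported as transcript induction without a detectable protein difference at 1.6 doublings, with carryover listed as a candidate cause. We will favor later-stage control only where the mismatch withstands dilution, exceeds what the inocula explain, or involves a rapidly degraded fusion.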